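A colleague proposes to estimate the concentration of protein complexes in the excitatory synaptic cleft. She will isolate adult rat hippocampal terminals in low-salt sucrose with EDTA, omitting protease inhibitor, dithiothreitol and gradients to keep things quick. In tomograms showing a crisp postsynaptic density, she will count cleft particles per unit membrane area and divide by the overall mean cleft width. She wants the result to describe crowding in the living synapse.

The weak point is the single width in the denominator. In this preparation, terminals retaining just an open postsynaptic patch have clefts of about 40 nm. Those with a sealed postsynaptic compartment are generally a little over 30 nm, close to intact synapses cultured from newborn rats. For the same particles per area, the wider cleft gives a concentration about a fifth lower. Her answer would thus depend on which terminals she imaged. Selecting crisp postsynaptic densities offers no protection, since their clusters have much the same width in all of these groups.

Her isolation can stay simple. She can homogenize in ice-cold 0.32 M sucrose, 4 mM HEPES and 1 mM EDTA, pH 7.4, and centrifuge for 10 minutes at 800 g and 4°C. The supernatant should be combined at once with an equal volume of 10 nm gold bead solution and frozen on grids. Open terminals will outnumber sealed ones by roughly four to one, so she should budget for some fifty terminals per preparation, ideally in three preparations.

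The essential change is to score each postsynaptic side as open or sealed before any counting or measuring. For about ten of each class per preparation, she should record the particle count N, the cleft area A and the width w, using the same membrane landmarks throughout. The number concentration for each terminal is N/(A × w). She should also report N/A, because it is possible that the classes retain different molecules.

If the open clefts are consistently wider by several nanometers, their volumes should not stand for the living synapse. If the widths agree, she should not assume an excess in her samples. Simply rescaling to the cultured width would be unjustified either way, as cultures differ in age, buffer and imaging, and the excess over intact adult tissue has not been established.

Finally, a change common to both classes will show up only against intact synapses measured by her own procedure. The plan should go ahead with a separate concentration for each class, and with that intact reference added to decide which volume, if either, she can describe as native.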